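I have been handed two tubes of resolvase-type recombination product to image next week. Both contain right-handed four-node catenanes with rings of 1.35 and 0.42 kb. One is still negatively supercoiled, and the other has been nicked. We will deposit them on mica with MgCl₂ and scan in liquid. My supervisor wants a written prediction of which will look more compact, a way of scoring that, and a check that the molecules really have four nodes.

My first instinct is to pick the supercoiled tube, but that describes molecules in solution. A closed ring conserves ΔLk = ΔTw + Wr, and adsorption can move the deficit into twist. With Mg²⁺, I should expect most plectonemic crossings to disappear.

What else could fold these molecules? The right-handed link induces positive writhe in the large ring. If nicked, that ring can easily form a positive loop with the small ring around it, gathering the crossings together. Negative supercoiling resists that loop. So I predict more clustering in the nicked tube, and I must not call open molecules relaxed.

First, I will test the premise by counting self-crossings on nicked and supercoiled unlinked plasmids in our buffer. My prediction stands if few plectonemes survive. Ni²⁺ would retain more writhe, but Mg²⁺ separates crossings better for tracing.

Second, I will count each catenane's crossing regions and the branches leaving them, then label it open, taut, bow-tie, clustered or unclassified. This must come before I reject anything as untraceable, since merged crossings are the very feature I am comparing.

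Third, I will check topology where crossings are separate, scanning at 0.5–1 nm per pixel and requiring contour lengths within about 7% of expectation. At each crossing, I will take height profiles along both duplexes. The one with the greater full width at half maximum lies on top. Reliability is 1 − (smaller width / larger width), and I will distrust values below about 0.26, adjusting that cutoff against hand-labeled crossings. Even with four calls in five correct, fewer than half of these molecules would be read perfectly, so I will see whether flipping the weakest call changes the topology.

The reversal is known for only one geometry, close to ours, and the loop explanation is unconfirmed. I will verify both tubes on a gel so that their identities do not depend on the pictures.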